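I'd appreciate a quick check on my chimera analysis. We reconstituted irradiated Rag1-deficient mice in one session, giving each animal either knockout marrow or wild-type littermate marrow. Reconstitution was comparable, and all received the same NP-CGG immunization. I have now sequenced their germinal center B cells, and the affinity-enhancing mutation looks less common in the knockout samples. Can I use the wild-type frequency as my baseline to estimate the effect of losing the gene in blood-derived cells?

Yes, you can. A wild-type baseline becomes suspect when both genotypes compete in one animal, because the knockout can alter selection among its neighbors. That design calls for parallel wild-type:wild-type mixes. Each of your mice received a single genotype, so your control B cells never encountered knockout competitors.

Go ahead with the usual comparison. Calculate the mutation frequency for each mouse, subtract the wild-type group mean from the knockout group mean, and report a confidence interval with mice as replicates. That difference estimates the effect of losing the gene from the donor-derived compartment.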